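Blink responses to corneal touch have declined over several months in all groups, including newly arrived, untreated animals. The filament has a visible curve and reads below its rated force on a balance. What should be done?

Replace the filament. A bent filament that reads low delivers a weaker stimulus, which explains why even new, untreated animals respond less. Don't try to straighten it, since fatigued nylon won't reliably recover.

Check the replacement on the balance with about ten perpendicular presses, at each working length if it is adjustable. Then test a few untreated animals with both filaments in alternating order. Responses returning to the original baseline with the new one confirm the cause. If they stay low, compare current technique with early videos, particularly contact location and approach speed, and check room humidity, since nylon softens in damp air.

Flag the data collected during the decline. Comparisons between groups tested in the same session may still hold, although a weak stimulus can hide differences. Changes over time are confounded, and one force reading today can't correct them. Plot control responses by date to estimate when the drift began, include session in the analysis, and repeat any key experiment that depends on a comparison with baseline.

From now on, log the force before each testing day and set a replacement limit, such as 10% drift or any permanent curve. Store the filament dry with nothing touching the tip, and keep a calibrated spare.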